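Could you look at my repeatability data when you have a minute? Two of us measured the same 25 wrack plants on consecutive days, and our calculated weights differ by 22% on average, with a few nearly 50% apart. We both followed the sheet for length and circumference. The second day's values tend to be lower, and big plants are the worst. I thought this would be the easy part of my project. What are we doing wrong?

Most likely you are pulling the tape to different tensions. The usual equation squares circumference, so a 10% difference in girth becomes about 21% in weight, and big, bushy plants compress the most. Measuring at different points along the bundle has a similar effect. Drying is the other good candidate, since plants exposed for longer on day two would make thinner bundles.

First compare your raw lengths and circumferences separately. If lengths agree, girth is the problem. If they don't, check that you both start at the holdfast and find the longest frond. Then both measure ten plants twice on one tide, without seeing each other's numbers, and repeat two hours later. A consistent gap between you means technique, while a shared drop means drying or repeated handling.

For technique, gather the fronds the same way, measure at the widest point, and pull the tape with a small spring balance to one light, agreed tension, matching your equation's original method if it is stated. For drying, measure at a similar time after the tide uncovers the plants.

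Aim for girths within about 5%, or roughly 10% in weight. If big plants still disagree, average three readings, rebundling each time. Before any repeats, though, look for mussels binding the shoots. They inflate girth, and pulling them free breaks shoots, which could lower later readings. On fouled knotted wrack (Ascophyllum), measure girth 2 to 3 cm above the holdfast instead, which needs its own, somewhat less precise, equation.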